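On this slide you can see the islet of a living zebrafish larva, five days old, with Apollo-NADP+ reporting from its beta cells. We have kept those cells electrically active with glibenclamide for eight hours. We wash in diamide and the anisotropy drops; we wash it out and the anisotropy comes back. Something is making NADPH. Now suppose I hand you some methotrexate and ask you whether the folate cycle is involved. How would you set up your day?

You should stress the fish for seven hours, add methotrexate, and continue both for one more. Why wait? The cells apparently need time to make extra NADP+, and methotrexate given from the start may stop them by inhibiting NAD kinase. You would get a false negative. Added late, it leaves that extra NADP+ stranded in oxidised form. So watch where the curve finishes: subtract baseline from final anisotropy. It should finish low, although its half-time barely changes. We only infer the kinase's role, and you would check it by measuring NADP pools.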